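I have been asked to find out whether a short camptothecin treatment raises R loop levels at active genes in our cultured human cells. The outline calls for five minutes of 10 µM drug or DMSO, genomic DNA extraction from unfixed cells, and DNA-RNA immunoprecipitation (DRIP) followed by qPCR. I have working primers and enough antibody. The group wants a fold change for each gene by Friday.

A rushed experiment could report no change at genes where hybrids really rose. My instinct is to lyse the moment the pulse ends, but topoisomerase I will still be trapped on cut DNA. SDS would denature it and leave permanent nicks, which probably let neighboring hybrids unwind during extraction. My DMSO dishes will have few such nicks, so taking a ratio won't save me.

I need the enzyme to close those cuts first. I'll aspirate the drug, rinse with warm PBS, and give every dish 15 minutes in drug-free medium at 37°C. Only then will I add SDS/proteinase K buffer at room temperature and scrape.

I'll add a hybrid spike-in before immunoprecipitation, divide each gene's percent input by the spike-in's, and take treated over vehicle. That cannot reveal hybrids already lost, and neither can RNase H digestion.

The interval rests on a few loci in cancer lines, so I'll also lyse a set immediately and check that recovery gives larger gains. My report will state both pulse and recovery times.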